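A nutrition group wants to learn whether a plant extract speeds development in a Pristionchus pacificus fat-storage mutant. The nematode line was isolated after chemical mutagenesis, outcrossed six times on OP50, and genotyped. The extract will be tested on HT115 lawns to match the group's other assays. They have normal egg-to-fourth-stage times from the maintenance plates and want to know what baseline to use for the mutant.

On diet d, write the line's development time approximately as

T(d) = W(d) + A(d) + B(d),

where W is the wild-type time, A is the intended allele's effect, and B is the effect of its background.

Normal growth on OP50 shows only that A + B is near zero there. It places no limit on B(HT115). In C. elegans RB2355, a background copper-importer mutation is nearly silent on OP50 yet severe on HT115 without RNAi. That is one stock in another species, so the group must measure its own line. Otherwise an extract that corrects B could be credited with correcting A.

Outcrossing does not guarantee B = 0. A mutation at recombination fraction r stays with the selected allele with probability 1 − r per meiosis, hence (1 − r)^n after n. For six, that is about 2% if unlinked and 74% at 5 cM.

A comparable independent allele made in wild type supplies the missing equation, I(d) = W(d) + A(d). Subtracting gives

B(HT115) = T(HT115) − I(HT115).

The lawn must be pure, since even 1% OP50 can shrink this difference. The procedure follows.

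1. Start the original stock, wild type and the independent allele from bleached eggs on each food. Time three replicates of over 50 animals to the middle of the fourth stage, allowing at least five days.
2. If T exceeds I, adopt the independent allele or establish several outcrossed homozygous lines.
3. Test every outcrossed line on pure HT115, with siblings on OP50, and keep those where T matches I.
4. If the excess persists, try 10 µM copper chloride as a diagnostic only. Map and sequence the cause, confirm by transgenic rescue, and select recombinants by genotyping both loci.
5. Set the baseline and scoring time from a validated line on HT115. Compare extract with vehicle within each genotype, and confirm effects in the independent allele.

Any delay shared by both alleles and rescued by the intended gene is A, and stays in the baseline.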